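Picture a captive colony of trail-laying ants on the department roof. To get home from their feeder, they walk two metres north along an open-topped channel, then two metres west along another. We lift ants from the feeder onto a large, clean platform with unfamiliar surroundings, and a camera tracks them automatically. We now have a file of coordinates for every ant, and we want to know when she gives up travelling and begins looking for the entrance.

You will be tempted to pick her first sharp turn. But she may be turning west because west comes next on her route. She can do that without trail odour or a familiar view, and after only 40–80% of the distance to the elbow. So trust her bearing, however short the run.

Start by measuring each channel's inbound bearing, length and width. Give each bearing a tolerance of plus or minus arctan(half-width/length). Lay that map over the platform, with the feeder on the release point, and you have a fictive elbow and nest.

Next, keep about five minutes of track. Break it at turns greater than 60° that persist for at least 20 cm, and take each piece's heading from where that piece begins.

Now comes the step that matters most. For each successive piece, ask whether the ants agree. Use Rayleigh's Z = nr², where n is the number of ants and r is the mean resultant length. Scatter fits search, though a small sample can conceal a direction. Where they agree, compare the mean's 95% confidence interval with the bearings of both channels, the elbow, the nest and the release point. West supports retracing, and a return towards release suggests backtracking. If nothing matches, call it unexplained.

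Could they simply be aiming home? From each turning point, compute the nest bearing as atan2(eastward offset, northward offset), and compare it with the observed heading in a paired circular test. Early turners help you here, because at the elbow itself, home lies due west.

Finally, find the trigger. Before displacement, give some feeder ants 20 seconds at the elbow, without the walk. Have others walk the first half of the outer channel twice, without meeting the elbow. If only the walkers switch, path-integration state is implicated.

The evidence comes from one species, and separate vector memories remain an inference, so test your own ants. If a recording ends at the turn, call it a reorientation and leave it there.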